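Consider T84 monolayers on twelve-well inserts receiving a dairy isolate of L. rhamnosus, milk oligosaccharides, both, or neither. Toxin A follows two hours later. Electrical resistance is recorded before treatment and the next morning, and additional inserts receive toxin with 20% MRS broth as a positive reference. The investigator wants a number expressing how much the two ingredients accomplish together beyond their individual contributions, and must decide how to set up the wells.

Inserts begin at different resistances, so define R = final TEER/baseline TEER. Scaling between the challenged controls gives P = 100 × (R_test − R_toxin)/(R_MRS − R_toxin). At inoculum N, the excess over additivity is S(N) = P_both(N) − P_bacteria(N) − P_oligosaccharides.

Now consider what N does. Bacteria multiply toward a ceiling, and only ten doublings separate 10⁵ from 10⁸ cfu/mL. Oligosaccharides can carry a small inoculum to that density overnight, whereas a large inoculum gets there unaided. Their growth advantage therefore shrinks as N rises. Excess bacteria can also lower resistance when toxin is present. Thus S can peak at low N and disappear above 10⁷.

Growth alone does not guarantee protection, so the peak must be measured. Begin around 10⁵, evaluate S at tenfold intervals from 10³ to 10⁸, and select its maximum. Confirm it independently, because evidence for that starting value covers few strains.

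Every term in S requires toxin. Unchallenged TEER cannot substitute, since it can remain high at excessive N. Nor can pH, which may fall to 5 in well-protected cultures.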